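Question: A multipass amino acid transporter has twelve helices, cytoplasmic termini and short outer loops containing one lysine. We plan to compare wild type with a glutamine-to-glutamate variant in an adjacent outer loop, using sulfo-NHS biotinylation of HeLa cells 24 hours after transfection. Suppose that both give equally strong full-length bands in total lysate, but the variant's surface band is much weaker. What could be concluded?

Model answer: The obvious worry is that the variant is poorly made or degraded, but equal lysate bands exclude a shortage of protein.

More significant is that the whole measurement passes through one site. If a neighbour engages that site, signal falls with no change in the number of molecules. The immune receptor Siglec-1 illustrates this: it binds sugars on its own cell, and so is undercounted by one antibody while another is barely affected.

Here the site is the lone lysine, and the new glutamate might tie it up in a salt bridge. Delivery would then be underestimated, and a normally trafficked variant classed as retained. This is only a suspicion, but the blot cannot exclude it.

We could conclude only that less variant was labelled and captured. Lysine-directed biotinylation can largely miss a plasma membrane protein, as happens with mouse but not human TMC1, probably owing to lysine accessibility. Model both exact constructs and see whether the lysine stays exposed and unpaired. If that is doubtful, image C-terminal mCherry fusions with EGFP-CAAX, including an ER-retained control, and compare thresholded Manders coefficients across independent transfections. Confirm with plasma membrane blots normalised to Na/K-ATPase. A large, real delivery defect should appear in both measurements.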